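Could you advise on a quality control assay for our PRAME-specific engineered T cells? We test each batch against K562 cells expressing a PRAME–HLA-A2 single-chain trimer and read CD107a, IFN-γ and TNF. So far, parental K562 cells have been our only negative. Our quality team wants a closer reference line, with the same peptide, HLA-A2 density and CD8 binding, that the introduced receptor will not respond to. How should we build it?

I would put V152E into your PRAME trimer, using mature heavy-chain numbering. You will see K66A recommended, but its effect varies with peptide and TCR, and sensitive T cells can still respond to it. It may also reduce surface density even though the peptide is attached.

V152E has only been established for a couple of specificities in CHO cells, so validate it in K562, ideally beside other helix mutants in transient transfections. After a three-hour coculture, all three markers must be down at parental background. Then confirm that result with stable clones whose HLA-A2 staining is high and matches your positive line. Include an irrelevant-peptide trimer if you use a TCR-like antibody, as these can cross-react.

To demonstrate CD8 function, coexpress a nonstimulatory V152E trimer with a little wild-type PRAME trimer and look for an enhanced response. Avoid D227K/T228A, which removes the CD8 binding you need.

Keep agonist out of the final reference line, and describe it as nonactivating, since you will not have measured TCR binding or peptide conformation.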